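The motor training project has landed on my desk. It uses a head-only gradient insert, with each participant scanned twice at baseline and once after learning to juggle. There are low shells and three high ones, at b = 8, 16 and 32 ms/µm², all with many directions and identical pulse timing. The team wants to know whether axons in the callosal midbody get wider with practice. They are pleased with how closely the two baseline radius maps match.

Matching baselines tell me how small a change I could detect, but not which cells changed. Subtracting baseline won't help if training also alters glia. Fortunately, the spherical mean (SM) and spherical variance (SV) each provide a radius, and a lone axonal compartment forces them to be equal on any hardware.

First, I'll fit each shell with harmonics up to order six, using a Rician likelihood. The order-zero and order-two norms over the unweighted signal are my SM and SV.

Second, I'll average those within segments to an SNR of roughly 100 or better. I'll stay near the midline, since crossings collapse SV. Noise props up weak SV, so I'll simulate pure cylinders at our noise level to see what gap arises anyway.

Third, I'll obtain parallel diffusivity D∥ from a standard-model fit at b ≤ 6.

Fourth, I'll build y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3). With three shells, I can regress ln y on κ = 7γ²G²δ/(48D₀), and each slope is −r⁴. Here γ is the gyromagnetic ratio, G the insert's gradient amplitude, δ the pulse length, and D₀ about 2.5 µm²/ms. Extracellular signal must be negligible, and our pulses must satisfy δ ≫ r²/D₀.

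Fifth comes the deciding comparison. At each visit I'll test paired SM–SV differences by segment, then calculate each person's Lin's concordance and its accuracy coefficient, concordance divided by Pearson correlation. I want no consistent offset, and values close to those between baselines.

Sixth, I'll vary D₀ and especially D∥, trying 2.0–2.6 µm²/ms for the latter, and plot the gap against dispersion. Closing it with an unrealistic diffusivity doesn't count.

If it stays open, the team gets two effective MR radii. They may want to keep SV because somas cancel there, but thick glial processes survive and push both numbers up, SM usually further. That mechanism has support from simulations and remains unproven in people. Even if both radii rise together, I can't promise that axons grew.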